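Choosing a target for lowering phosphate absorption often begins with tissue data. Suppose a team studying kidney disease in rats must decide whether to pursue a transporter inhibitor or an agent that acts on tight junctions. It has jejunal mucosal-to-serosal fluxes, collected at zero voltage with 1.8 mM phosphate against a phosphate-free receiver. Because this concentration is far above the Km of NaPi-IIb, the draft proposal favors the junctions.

Every flux in this data set runs in the absorptive direction, so none reveals which route the phosphate took. Exceeding Km means that carrier flux has stopped rising. It may still be the larger component, and the team could be discarding a useful target.

Before choosing, measure serosal-to-mucosal flux, Jba, in matched tissue with both gradient and tracer reversed. Subtract it from absorptive flux, Jab, to estimate the active component. Passive permeability is P ≈ Jba/C for donor concentration C, provided secretion and edge damage are small. If Jab is more than twice Jba, active transport dominates under these conditions.

Next, consider the concentration at which the drug must work. Near saturation, Vmax ≈ Jab − Jba, and the routes contribute equally at about Vmax/P. Carriers matter more below that value and diffusion matters more above it. Compare it with luminal concentrations on the intended diet.

This crossover is poorly established, so determine it in the diseased animals and confirm the choice in vivo. Assigning the active component specifically to NaPi-IIb requires inhibition or knockout.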